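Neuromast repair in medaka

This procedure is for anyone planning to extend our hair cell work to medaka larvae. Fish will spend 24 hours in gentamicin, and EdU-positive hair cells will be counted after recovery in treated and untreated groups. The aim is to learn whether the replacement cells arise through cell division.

A quick experiment with EdU added after the drug could wrongly suggest that replacement involves no extra division. In larval zebrafish, that schedule can miss the increase in labeled hair cells despite regrowth. Whether medaka behave alike is an open question, so test the timing first.

1. Prepare treated and untreated wild types for two 24-hour EdU windows, one during exposure and one from washout. Each window needs its own control because growth also labels cells.
2. Follow each pulse with 48 hours in plain medium, so that labeled precursors have equal time to become hair cells.
3. Count total hair cells at washout and after recovery. The difference shows regrowth regardless of labeling.
4. Compare EdU-positive hair cells per neuromast, averaged by larva. If just one window shows a treated excess, choose it. If both do, label throughout both, since each captures part of the response.
5. If neither does, confirm damage, regrowth and EdU detection before interpreting the result.
6. When fish are too scarce for all groups, try EdU with the drug first, and record the counts as descendants of precursors labeled during exposure.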